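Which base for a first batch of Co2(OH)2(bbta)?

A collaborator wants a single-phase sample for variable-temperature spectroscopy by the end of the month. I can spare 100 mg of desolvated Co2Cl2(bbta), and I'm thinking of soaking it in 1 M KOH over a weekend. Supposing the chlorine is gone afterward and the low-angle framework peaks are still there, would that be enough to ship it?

Soaking in KOH and confirming chloride loss overlooks Co(OH)2, which can remain in significant amounts even with framework peaks intact. The diffraction evidence for this is slim and labs get different results, so check your own batch. Use ammonia, which largely avoids it: three 24-hour room-temperature soaks, each in 100 mL of fresh 1 M aqueous solution. Wash in water for three days, changing it daily, rinse with methanol, and vacuum-dry at 160 °C for 12 hours. Expect no Co(OH)2 reflections in the powder pattern, and ship once you see that.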